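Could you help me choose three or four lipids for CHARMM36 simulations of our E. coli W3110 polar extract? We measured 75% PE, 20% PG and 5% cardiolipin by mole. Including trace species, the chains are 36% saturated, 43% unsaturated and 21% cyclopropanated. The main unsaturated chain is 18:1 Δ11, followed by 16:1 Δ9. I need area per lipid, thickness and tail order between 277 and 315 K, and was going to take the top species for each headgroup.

Taking the top species risks an overly ordered cold bilayer. Palmitoyl at every sn-1 position would give 50% saturation, and even at your correct 36%, losing the minor chains lets tails pack too neatly. I would proceed as follows.

1. Keep your three chain totals as targets alongside the headgroups. Calculate each as Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the lipid's mole fraction, nᵢ its chains of that class and Nᵢ all its chains, four for cardiolipin.

2. Make every unsaturated chain oleoyl, 18:1 cis-Δ9. It is not native, but shifting the kink toward the chain's centre can compensate for the missing diversity. Use cy17:0 cis-9,10 for cyclopropanes, since a ring at position 11 encourages ordering.

3. Start with 72% POPE, 23% PG carrying two cy17:0 chains, and 5% cardiolipin carrying two 16:0, one cy17:0 and one oleoyl. The PG has no saturated chain, which holds saturation down.

4. Adjust to your extract by using 65% POPE, 10% dioleoyl PE, 20% of that PG and 5% of that cardiolipin. Every 100 lipids then carry 210 chains, of which 75 are saturated, 90 unsaturated and 45 cyclopropanated. These round to your 36%, 43% and 21%.

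5. Simulate this and the full composition at 277, 285, 300 and 315 K, with microsecond replicates at 277 K. Please keep this check, because the evidence comes from simulations, some unreplicated, and other groups' results are mixed. Experimental thickness is usually too uncertain to decide between models.

6. Plot area, thickness and trans tail dihedral fraction against temperature, comparing values and slopes. Curvature at the cold end warns of ordering. As a rough guide at 277 K, under 62% trans suggests fluid and around 65% suggests partial gel. Expect up to about 0.02 nm of extra thickness in the cold.

The compensation covers structure only, so use the full composition for permeability, compressibility or lipid sorting around proteins. Revalidate if you change force field, as the swap makes the area too large in Martini 3.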